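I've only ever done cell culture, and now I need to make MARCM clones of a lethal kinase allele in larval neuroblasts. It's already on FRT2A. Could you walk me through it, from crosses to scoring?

Cross about 20 virgins carrying hs-FLP, elav-GAL4, UAS-mCD8::GFP and tub-GAL80 FRT2A to 10 mutant FRT2A/TM6B males, with plain FRT2A males as a parallel control. Have a fly colleague teach you virgin collection.

After two days, collect eggs for four hours on yeasted food at 25°C. About 26 hours later, heat shock vials in a 37°C water bath for an hour. Leave some unshocked to measure background labeling, since central brain neuroblasts can switch off GAL80 and make green clones that remain heterozygous.

Dissect non-Tubby wandering larvae about four days later. Fix brains in 4% formaldehyde for 20 minutes, wash in PBS with 0.3% Triton, and immunostain for GFP, Deadpan (neuroblasts) and Elav (neurons).

Take 1 micron confocal sections and count cells and neuroblasts per clone blind, comparing matching lineages in at least ten brains per genotype. If your allele removes the protein, confirm mutant clones by loss of kinase staining. Otherwise, estimate the false fraction by dividing unshocked by shocked neuroblast clones per lobe. Inherited kinase can mask early defects.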